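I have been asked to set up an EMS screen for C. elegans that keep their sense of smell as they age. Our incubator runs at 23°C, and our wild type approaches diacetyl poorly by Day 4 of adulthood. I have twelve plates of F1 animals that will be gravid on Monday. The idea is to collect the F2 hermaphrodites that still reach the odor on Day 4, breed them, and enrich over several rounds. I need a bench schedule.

Everything depends on getting offspring from Day 4 animals. Their self-sperm will be mostly gone, so they need young males. My instinct is to keep FUdR away from anything I intend to breed, but that could cost me progeny. A one-day pulse at the onset of adulthood, followed by withdrawal, can give more late offspring than mating alone.

Counting from egg preparation, I will work as follows.

1. I bleach the F1 and grow the F2 eggs on seeded, drug-free NGM.
2. At 48 hours, I start 25 µM FUdR.
3. At 72 hours, on Day 1, I wash them onto seeded, drug-free plates. They must not stay on the drug as they would in an aging assay.
4. At 144 hours, on Day 4, I select with 0.01% diacetyl for 30 minutes, without sodium azide.
5. I pool the responders with unmutagenized Day 1 males.
6. I repeat the pulse and selection on their F2, where recessive mutations can be homozygous again.
7. Once the pool clearly beats age-matched wild type, I isolate 8 to 16 animals and retest their lines on Days 4 and 5.

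Evidence for the fertility gain is thin, and the mechanism is unknown. Before scaling up, I will compare pulsed and untreated wild type on Day 4, each with and without males. Viable offspring per hermaphrodite and the fraction producing any will tell me how many responders to collect. I cannot assume that longer exposure, earlier treatment or later mating would work.

Finally, I will test young candidates at an odor concentration giving a half-maximal response, to exclude those that perform better at every age. Lifespan and self-reproductive span will reveal any that simply age slowly.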